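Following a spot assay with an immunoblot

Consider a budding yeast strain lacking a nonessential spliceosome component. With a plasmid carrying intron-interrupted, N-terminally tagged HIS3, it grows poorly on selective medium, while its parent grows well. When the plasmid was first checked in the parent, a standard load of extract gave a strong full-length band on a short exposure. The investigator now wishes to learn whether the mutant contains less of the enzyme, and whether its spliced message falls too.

Before carrying a reporter from plates to blots, ask what it yields in wild type. Colonies can form on amounts of enzyme too small to detect, so a construct chosen for growth alone sometimes leaves both lanes blank. That circumstance calls for a graded set of introns and a more efficiently spliced construct for the blot. In this case the parent already gives a strong band with the same plasmid. A reduction will be visible, and the existing reporter should be used.

1. Grow at least three independent transformants of each strain to mid-log phase. Maintain selection for the plasmid, but supply histidine so that the cultures do not depend on splicing the reporter.
2. Divide each harvest between protein and RNA extraction.
3. Load equal amounts of protein, together with an untagged control and a few dilutions of parental extract. Probe for the tag under the established conditions.
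4. Measure the full-length band on an unsaturated image and normalize it to total protein. Note any shorter species, which may come from intron-retaining RNA.
5. Treat the RNA with DNase and perform RT–PCR across the intron. Include reactions without reverse transcriptase, because plasmid DNA gives the same product as unspliced message.
6. Quantify the mature message with a primer spanning the exon junction, after testing its specificity on plasmids containing and lacking the intron. Use a second plasmid-encoded transcript as the reference. When both reactions are close to fully efficient, relative abundance equals 2^(reference Ct − spliced Ct).
7. Report the mutant values relative to the parent, showing the variation among transformants.

Read the outcome in the ordinary way. Less full-length enzyme and less mature message, with a greater share of unspliced RNA, support a splicing defect. The plates, gel and blot then all describe a single construct, and no further cloning is needed.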